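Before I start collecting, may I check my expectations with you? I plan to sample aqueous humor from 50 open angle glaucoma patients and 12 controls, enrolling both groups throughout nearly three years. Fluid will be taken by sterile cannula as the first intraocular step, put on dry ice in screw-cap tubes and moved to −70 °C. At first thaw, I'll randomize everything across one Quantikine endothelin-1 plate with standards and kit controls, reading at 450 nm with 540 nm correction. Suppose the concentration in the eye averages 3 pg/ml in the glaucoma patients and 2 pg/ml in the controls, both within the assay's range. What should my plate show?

My first thought is the long wait in the freezer, since endothelin-1 could degrade or a small sample could lose water. But prompt freezing, screw caps, −70 °C and a single thaw leave little opportunity for either. Proteolysis is extremely slow at that temperature, and water loss from a well-sealed tube should be slight.

How much would it take to matter? To erase a 3 versus 2 difference, the glaucoma samples would have to lose a third of their peptide while the controls lost none. Because both groups are enrolled throughout, their storage times should be similar, so even a shared 10% loss would give 2.7 and 1.8 pg/ml and preserve the ratio. I don't see storage changing the answer.

I also wonder whether a few picograms per millilitre can be resolved in aqueous humor. Both values are within range, the fluid is low in protein, and one randomized plate removes between-run differences. A well-to-well error of roughly 10% is about 0.2 to 0.3 pg/ml, which shrinks further in the group means. The 62 samples fit with standards and controls as single wells, though not as duplicates.

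I would expect your plate to show about 3 pg/ml in the glaucoma group and 2 pg/ml in controls, a difference near 1 pg/ml or 1.5-fold. Individual values will probably overlap, and the mean of the 12 controls will be the less precise of the two, but the plan should recover the difference you suppose.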